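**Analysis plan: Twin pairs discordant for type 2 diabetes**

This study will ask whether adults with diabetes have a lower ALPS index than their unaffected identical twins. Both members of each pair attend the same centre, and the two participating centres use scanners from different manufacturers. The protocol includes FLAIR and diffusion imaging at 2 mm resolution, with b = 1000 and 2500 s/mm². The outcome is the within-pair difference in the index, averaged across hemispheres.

Most analysts would begin by selecting the purest blue and green voxels on colour FA, trusting the pairing to cancel any error. However, colour reports only the leading direction. A smaller population of transverse, left–right fibres elevates Dxx while passing both FA and eigenvector checks. The resulting overestimate can be as large as a disease effect, and it will not cancel if diabetes alters those fibres. Regions will therefore be positioned on images that display crossings.

1. Tensors will be estimated from the b = 1000 data, and the middle-to-smallest eigenvalue ratio, λ2/λ3, will be mapped.
2. Voxels exceeding 1.8 will be set to black on a duplicate colour FA image. Support for this threshold is limited, so pilot images from each centre must show that it marks recognised crossings and leaves coherent tracts visible. It will be locked before the main analysis.
3. A rater unaware of diagnosis and pairing will view both images and select the slice at the lateral ventricle bodies that best distinguishes projection from association fibres.
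4. Using the duplicate, the rater will position four 2 × 2 voxel regions, one per band per hemisphere, relocating any that include a black voxel or lesion.
5. Fibre orientation distributions will be inspected for secondary left–right peaks as an untested, exploratory check.
6. Each hemisphere's index will be computed as (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc).
7. Placement will be repeated independently on the unaltered images, and both sets of within-pair differences will be reported.

Adjusted indices are expected to be smaller and usually less dispersed. A twin difference that shrinks will be interpreted as possibly reflecting tract structure in part. The report will state that minor crossings and those shallower than about 50° escape detection, and that the mask reduces ALPS partly by construction, potentially at the cost of perivascular signal. Neither index will be described as a validated measure of glymphatic function.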